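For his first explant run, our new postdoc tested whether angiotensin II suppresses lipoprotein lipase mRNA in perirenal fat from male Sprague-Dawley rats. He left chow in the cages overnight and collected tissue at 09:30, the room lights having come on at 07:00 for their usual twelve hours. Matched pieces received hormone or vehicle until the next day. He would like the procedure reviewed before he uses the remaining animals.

Keep the chow, but move euthanasia to 13:00. Food access is only part of what makes this tissue respond. The inhibitory signal runs through phospholipase C β4, which is abundant from about six hours after lights-on until lights-off. Fat collected at either end of that stretch responds, while fat from lights-on or mid-dark does not. His 09:30 start lies in an untested gap, so a null result would say little about the hormone. Since the window is only roughly mapped, he should verify it with a small comparison of 07:00 and 13:00 collections.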